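A category defined by outline admits everything that shares the outline. In bone grafts grown from cells implanted in gel, round holes resemble fat cells. Some contain no fat and are probably leftover gel, so scoring holes without a fat stain overstates fat formation.

Likewise, a plant geminivirus particle consists of two fused shells, but unfused shells also lie in pairs. Unless the microscopist inspects the junction, a mutant that cannot join its shells may be scored as normal.

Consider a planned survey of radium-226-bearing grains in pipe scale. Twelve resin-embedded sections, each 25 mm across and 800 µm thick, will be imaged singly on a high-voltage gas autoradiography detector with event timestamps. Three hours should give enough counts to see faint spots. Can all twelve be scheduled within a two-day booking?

This schedule allows time to see each object but none to identify it, and unidentified mimics become false positives. Here the equivalent of the fat-free hole or unfused pair is a hotspot over an air pocket. Such weak spots, probably caused by discharge, occur in sections thicker than about 100 µm and should be suspected in scale. Porous samples could wrongly appear richest in grains.

Spectra do not reliably expose pockets, nor does repositioning the section, because they move with it. Their distinguishing mark, unlike a stain or junction, takes hours to emerge. Their count rate tends to rise over 4–10 hours and then plateau, whereas long-lived grains stay constant and dust or electronic signals decline. Book about a day per section, therefore, and polish below 100 µm if the scale permits. Keep the earliest data, plot each spot in about 25 time bins, and report steady sources, probable artifacts and unresolved spots separately.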